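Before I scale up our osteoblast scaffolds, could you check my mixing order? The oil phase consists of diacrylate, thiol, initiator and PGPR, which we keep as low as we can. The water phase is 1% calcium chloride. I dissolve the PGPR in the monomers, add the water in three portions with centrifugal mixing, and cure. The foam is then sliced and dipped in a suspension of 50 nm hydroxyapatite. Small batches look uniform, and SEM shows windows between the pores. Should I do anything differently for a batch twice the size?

Keep your present order. Surfactant timing becomes a concern when hydrophobized particles and a small surfactant dose must stabilize the same droplets. There, premixing can prevent a stable emulsion and adding surfactant last can leave closed pores, so one adds it, diluted in monomer, before the final water portion and emulsifies by shaking. Even that advice has a mixed record across labs and needs a side-by-side check of the timings.

Your hydroxyapatite arrives after the polymer has cured. PGPR is the only emulsifier in the cup, so it has no particle wetting to disturb and no particle shells to cross. It needs to be there from the start to hold the first water you add.

Double every ingredient, dissolve the PGPR in the monomers, and incorporate each water portion in the centrifugal mixer as before, staying within the cup's fill limit. Cure, slice and dip as usual. Compare pore size and windows with your smaller batches by SEM, and confirm that the coating has not blocked the openings.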